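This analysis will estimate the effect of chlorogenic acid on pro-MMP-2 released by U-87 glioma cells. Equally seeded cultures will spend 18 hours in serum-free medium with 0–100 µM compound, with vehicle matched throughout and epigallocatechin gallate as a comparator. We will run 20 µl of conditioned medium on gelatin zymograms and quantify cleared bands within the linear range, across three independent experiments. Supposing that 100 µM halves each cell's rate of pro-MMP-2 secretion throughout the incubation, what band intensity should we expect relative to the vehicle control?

I start from what the band represents: pro-MMP-2 accumulated in the medium over 18 hours. With equal cell numbers and medium volumes, halving the secretion rate throughout halves the amount in each 20 µl sample. Degradation or reuptake would preserve that ratio as long as it removes a similar fraction in both conditions.

Could chlorogenic acid kill the serum-starved cells and lower the band further? It is a catechol and can generate some peroxide in culture medium, so I take the possibility seriously. However, pushing the signal from 50% to 40% would require about a fifth fewer secreting cells averaged over the incubation, or roughly 40% loss by the end if death were steady. U-87 cells tolerate overnight serum withdrawal well, and chlorogenic acid is generally only weakly cytotoxic at this concentration, so that much loss seems unlikely. With little proliferation in serum-free medium, growth inhibition should also contribute little.

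I also wonder whether compound carried over in the medium could inhibit the enzyme during gel development. It would have to stay bound through SDS denaturation, electrophoresis and the renaturing washes. A small, reversibly binding molecule will be separated from the protein, and extensive covalent inactivation by its oxidation products is unlikely. The proenzyme should therefore refold and digest gelatin comparably in both lanes.

Since quantification is within the linear range, I expect the background-subtracted pro-MMP-2 band at 100 µM to be about 50% of the vehicle control.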